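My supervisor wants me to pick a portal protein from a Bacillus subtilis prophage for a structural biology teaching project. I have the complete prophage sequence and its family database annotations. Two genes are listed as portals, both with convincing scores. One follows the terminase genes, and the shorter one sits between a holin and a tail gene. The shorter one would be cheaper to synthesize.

I expect only one portal, so price cannot decide this. Those scores establish family membership, and a family can be misnamed. I remember that structure and context recast phrog_800, supposedly a terminase subunit, as a probable kinase.

I will favor the gene following the terminases and search both against pdb70. If the shorter protein matches a cell wall hydrolase over most of its length, that would fit the neighboring holin. I would then relabel it a putative endolysin, recording the old name and evidence. Without such agreement, its function stays uncertain.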